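## An unchanged reporter can hide methylation dependence

In Nicotiana benthamiana leaves, a reporter that gains no noticeable signal from a targeted methyltransferase can dim markedly under targeted demethylation. When testing a regulatory element by agroinfiltration, it is tempting to assume the incoming DNA stays unmethylated, target a methyltransferase to it, and read no change as indifference to methylation. That inference is unsafe.

## What to do

Place the element upstream of a 35S minimal promoter and luciferase. In the same construct, include a guide and UBQ1-driven dCas9-TET1cd, whose catalytic domain oxidizes 5-methylcytosine. Infiltrate, spray the leaves with luciferin, and image.

Test three guides separately, one central and one at each end. Guide choice can decide whether you see a response. Include a scrambled guide, catalytically dead TET1cd, dCas9 alone, and a methylation-independent element such as LAP1.

When the leaf signal will not rise, budding yeast, which lacks native cytosine methylation, is a workable host for gain-of-methylation tests. Integrate the element upstream of AUR1-C, introduce the dCas9-MQ1(Q147L) methyltransferase with a targeting or scrambled guide, and grow at 28 °C in darkness on aureobasidin A, starting at 50 ng/mL. Require agreement in at least six of eight colonies, across two replicates and two strains. Confirm that a methylation inhibitor such as 5-azacytidine suppresses activation while yeast with the LAP1 reporter still grows.

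## Why it happens

The dimming requires TET1 catalysis and is not caused by dCas9 binding alone. One possible explanation for the one-sided response is that the leaf already methylates the reporter enough to saturate its activity. Alternatively, methylation is partial and the methyltransferase fusion is too weak or inactive, so a better enzyme might make changing hosts unnecessary. TET1 and the yeast assay are useful either way.

## If the result is unclear

Bisulfite-sequence the leaf reporter after scrambled-guide and targeted methyltransferase treatments, excluding Agrobacterium plasmid DNA. High baseline methylation, or added methylation without added signal, favors demethylation or yeast, whereas low or partial methylation that fails to rise calls for another enzyme.

## Scope and default

The leaf contrast is known only for the methylation-activated Arabidopsis Col-0 eMEMS element, and its methyltransferase half rests on qualitative observations with unvalidated Arabidopsis DRM2 fusions. The yeast assay also detects other eMEMS variants and some tomato elements. For other elements in leaves, including methylation-repressed ones, treat the starting methylation state as unknown.

By default, run targeted TET1cd alongside the methyltransferase, with separately tested guides and a dead-enzyme control.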